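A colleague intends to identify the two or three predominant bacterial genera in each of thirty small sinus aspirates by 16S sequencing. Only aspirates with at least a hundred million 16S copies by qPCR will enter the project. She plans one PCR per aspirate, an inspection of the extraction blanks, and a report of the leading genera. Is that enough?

Absence from blanks is poor evidence when template is scarce, because minor contaminants then appear in some reactions and skip others. Such samples need judging against a dominant contaminant shared by blanks split before PCR or, failing that, a load measurement and replicate reactions if it is low.

These aspirates, however, will each hold at least a hundred million copies, and she wants only the most abundant genera. Trace reagent DNA will not supply those at such a load. She should go ahead with single PCRs and her ordinary blank check.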